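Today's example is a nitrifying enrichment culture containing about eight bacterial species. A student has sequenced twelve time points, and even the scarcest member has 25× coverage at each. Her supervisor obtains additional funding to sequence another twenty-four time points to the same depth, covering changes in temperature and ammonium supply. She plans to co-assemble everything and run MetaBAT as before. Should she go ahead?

Ask what happens to the depth of each sample when she adds more. Extra samples can hurt a coverage-based binner when they all share a fixed number of reads. Once coverage drops to around one- or twofold, contig profiles become noisy and the binner's approximations become unreliable. Under those conditions we would concentrate the sequencing on fewer samples, or fit a multinomial mixture to the read counts.

But her new time points come with new money. Nothing is being diluted, and even her rarest organism is measured well. So yes, she should go ahead. She co-assembles, maps each time point on its own, builds a depth table covering all thirty-six and runs MetaBAT. The changed growth conditions may help by pulling apart species that previously tracked one another.

I would not promise her an improvement, because laboratories have had mixed results from increasing sample numbers. She can find out by comparing single-copy gene completeness and contamination between her old and new bins.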